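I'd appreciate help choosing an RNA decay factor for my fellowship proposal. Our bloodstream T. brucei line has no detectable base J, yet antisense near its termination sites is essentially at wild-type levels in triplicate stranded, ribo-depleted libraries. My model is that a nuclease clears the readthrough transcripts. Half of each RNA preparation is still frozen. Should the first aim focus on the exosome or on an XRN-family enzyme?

Choosing a nuclease now could commit your fellowship to explaining an absence created by library preparation. J-dependent peaks show up after poly(A) selection. Depletion detects broad H4v-type increases but probably drowns these peaks in its tenfold to hundredfold greater antisense background.

First, turn the frozen halves into stranded oligo(dT) libraries. For each preparation separately, plot mutant over wild-type antisense, per million mapped reads, in 5 kb windows around termination sites. If peaks emerge, the flat profile no longer argues for clearance. If both stay flat, measure nascent RNA before proposing decay.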